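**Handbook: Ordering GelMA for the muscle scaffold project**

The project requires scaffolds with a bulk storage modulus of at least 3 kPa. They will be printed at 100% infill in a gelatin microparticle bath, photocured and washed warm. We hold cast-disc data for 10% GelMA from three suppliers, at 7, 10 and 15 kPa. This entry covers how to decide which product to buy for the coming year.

1. Divide each cast value by 15–20 before comparing it with the requirement. Bath particles probably enter the gel and melt away, leaving it porous despite full infill. Even the stiffest candidate projects to only 0.75–1 kPa, and it could be softer.
2. Postpone the bulk order, because all three may fail. A threefold allowance for dilution and porosity would pass two of them, but the fabrication route can outweigh any difference between suppliers.
3. Print about three independent batches per candidate, recording pressure, because prints scatter more than castings. The divisor is only a rough guide drawn from one formulation.
4. Measure washed prints and matching castings at 37 °C, 1% strain and 0.1 rad/s to obtain your own ratios.
5. Compare wet-to-freeze-dried mass ratios after a day in culture medium at 37 °C. Doubled swelling supports severe softening, but cannot supply a modulus.
6. Buy only a lot whose prints reach 3 kPa. If none does, revise the formulation or process and measure again, since the ratio may change.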